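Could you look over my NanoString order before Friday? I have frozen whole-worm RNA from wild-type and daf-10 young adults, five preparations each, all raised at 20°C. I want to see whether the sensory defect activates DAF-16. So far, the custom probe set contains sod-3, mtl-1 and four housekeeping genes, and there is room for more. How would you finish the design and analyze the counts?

Your counts will reflect transcript abundance across whole animals, where daf-10 mainly lowers DAF-16-repressed genes. Expect flat sod-3 and mtl-1 on any instrument, despite largely daf-16-dependent longevity.

Add dod-24, dod-17, C32H11.4 and T24B8.5. Average normalized log2 mutant-to-control ratios separately for induced and repressed targets. A shared fall in the latter suggests activation.

Keep these genes despite their other regulators. Using identical bacteria, repeat the comparison in daf-16 and daf-12 null backgrounds, attributing repression to DAF-16 only where losing it significantly weakens the effect. This also checks a pattern known mainly from one allele.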